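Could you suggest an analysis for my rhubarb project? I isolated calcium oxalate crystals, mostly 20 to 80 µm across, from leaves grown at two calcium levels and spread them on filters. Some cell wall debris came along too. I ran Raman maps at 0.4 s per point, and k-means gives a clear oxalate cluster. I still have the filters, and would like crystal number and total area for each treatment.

Such maps arise from brief exposures on a grid, so points at crystal margins give feeble spectra that clustering leaves unassigned. Crystals shrink or vanish, with area suffering most.

Photograph the filters in darkfield instead, outline objects with a local threshold, and verify the outlines against fields you mark by hand. Identify each object from a central spectrum of around 20 s, then count the oxalate matches and add their image areas.

The evidence comes from plastics and is inconsistent, so test your own maps by taking longer spectra from visible crystals they skipped.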